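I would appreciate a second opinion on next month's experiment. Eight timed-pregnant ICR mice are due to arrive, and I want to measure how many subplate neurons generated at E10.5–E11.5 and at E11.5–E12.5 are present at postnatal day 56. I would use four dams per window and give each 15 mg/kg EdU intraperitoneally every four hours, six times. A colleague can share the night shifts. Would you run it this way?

An EdU schedule that yields adults on one embryonic day can cost nearly the whole litter on the next. In ICR mice, your six injections at E10.5–E11.5 allow somewhat more than half the pups to grow up. Frequent dosing at E11.5–E12.5, probably at just the spacing you propose, ends with almost all of them stillborn or abandoned. You might discover that only at delivery, with all four later dams already used.

Keep the separate groups, and date both from noon on the plug day as E0.5. Leave the first group's schedule alone, and expect roughly three adults for every five pups.

For the second group, keep each dose at 15 mg/kg but give only four injections, six hours apart. That lowers both drug exposure and handling and produces adults, though I can't promise what proportion. It also labels several times more neurons in the newborn subplate than a single E12.5 pulse does. Tell your colleague that the later shifts are noon on E11.5, 6 p.m., midnight and 6 a.m.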